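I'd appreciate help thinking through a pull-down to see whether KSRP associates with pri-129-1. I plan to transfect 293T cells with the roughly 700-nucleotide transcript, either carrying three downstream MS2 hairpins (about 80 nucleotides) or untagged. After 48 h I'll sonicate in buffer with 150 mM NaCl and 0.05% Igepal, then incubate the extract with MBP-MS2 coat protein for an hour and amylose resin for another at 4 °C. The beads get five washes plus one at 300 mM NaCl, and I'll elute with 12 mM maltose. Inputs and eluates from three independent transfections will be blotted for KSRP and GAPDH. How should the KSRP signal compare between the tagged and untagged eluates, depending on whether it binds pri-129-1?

MBP-MS2 retains RNA carrying the hairpins, so KSRP bound to pri-129-1 should follow the tagged transcript onto the resin. The untagged sample measures sticking to the resin and fusion protein.

Drosha cleavage or sonication could separate the KSRP site from the downstream tag. Erasing the signal would require losing nearly all intact RNA, however, and an overexpressed transcript this short usually leaves a substantial unprocessed pool. Reduced yield is likelier than failure, and RT-qPCR across the precursor hairpin in the eluate would confirm capture.

KSRP could also bind the tag or vector-derived sequence, which the untagged control would miss. The short, mostly paired MS2 hairpins offer little of the single-stranded AU-rich or G-rich sequence it prefers, so strong tag binding is unlikely. A tag-only transcript would test this.

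If KSRP associates with pri-129-1, it should be clearly enriched in the tagged eluate across the three transfections, with little or none in the untagged eluate. If it does not, both eluates should show similarly faint or absent signals. In either case, inputs should match and GAPDH should be essentially absent from eluates. Enrichment would demonstrate association in the extract, though not necessarily direct binding.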